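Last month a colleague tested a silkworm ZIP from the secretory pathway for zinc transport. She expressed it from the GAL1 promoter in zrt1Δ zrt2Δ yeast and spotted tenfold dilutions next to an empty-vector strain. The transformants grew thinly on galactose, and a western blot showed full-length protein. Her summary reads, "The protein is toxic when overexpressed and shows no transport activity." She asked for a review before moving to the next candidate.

**Review**

The summary should say "unresolved." Her plates cannot distinguish a burdensome protein from an active one, because zinc released from the ER or Golgi may reach inhibitory levels in the cytosol despite the host's poor uptake.

The essential missing experiment is chelator rescue. She should respot both strains on induction agar with and without 20 µM TPEN, going lower if the vector strain is badly affected. TPEN is chosen because it penetrates cells, while EDTA largely restricts the outside supply. A smaller gap between strains is insufficient, as damage to the control produces that too. The silkworm strain must outgrow its own untreated spots. That would argue for zinc excess, since a generic protein burden should not lift when zinc becomes even scarcer.

An optional plate should contain 3 mM ZnCl₂, as less may leave sensitivity hidden. Deterioration there is only supporting evidence, because unhealthy yeast can succumb to any extra insult. Nor would it prove that the ZIP reaches the plasma membrane. Improvement would favor organelle depletion, and indifference to both treatments would leave her entry unresolved.

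She should then compare induced ZIP and vector cultures in two assays. Light output from a ZRT1 promoter-luciferase construct should decline if the cytosol gains zinc. Alkaline phosphatase activity should decline if the secretory pathway loses it. For the latter, she should incubate equal quantities of lysate protein with p-nitrophenyl phosphate and read absorbance at 405 nm. Low activity would not identify depletion as the reason for thin growth.

TPEN rescue by itself earns the wording "consistent with zinc transport into the cytosol," and agreement from the remaining tests strengthens it. These readouts are indirect, the pattern is known from just one protein, and TPEN also captures other metals. Restoring zinc to the TPEN plates and testing a transport-dead variant would help. She should infer neither localization in yeast nor a cause of toxicity in silkworms from growth.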